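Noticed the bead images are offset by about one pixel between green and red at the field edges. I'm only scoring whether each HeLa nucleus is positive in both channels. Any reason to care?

No. A nucleus spans many pixels, so a one-pixel shift won't change whether it scores positive in both channels. Small offsets at the field edges are normal lateral chromatic aberration. Use one nuclear mask for both channels, shrink it by a pixel or two if there is bright cytoplasm nearby, and carry on scoring.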